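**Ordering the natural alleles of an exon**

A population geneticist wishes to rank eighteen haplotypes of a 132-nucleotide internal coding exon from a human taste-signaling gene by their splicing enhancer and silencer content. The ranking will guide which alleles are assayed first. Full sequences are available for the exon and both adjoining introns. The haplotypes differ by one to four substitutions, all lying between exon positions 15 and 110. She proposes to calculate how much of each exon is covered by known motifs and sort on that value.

Her calculation is the right one. Coverage within the exon falls short in a different task, that of telling real human internal coding exons from unused intronic lookalikes at different loci. There the neighboring introns carry additional information, since those beside real exons average fewer enhancers and more silencers. One then scores (De − Di) / max(De, Di), where De and Di are the fractions of exonic and flanking positions covered by motifs.

Here every substitution lies inside the exon, so all eighteen haplotypes have the same flanks. Di is a constant. With Di fixed, raising De can never lower the score, and the longer calculation cannot improve the order.

She should take the sense strand of each haplotype and remove 3 nucleotides from each end, leaving 126. She then marks every position covered by a hexamer from the combined enhancer list, ESEcomb, and divides the number marked by 126. Repeating this with the combined silencer list, ESScomb, gives the second ranking. She can choose her first alleles directly from the extremes of these two rankings.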